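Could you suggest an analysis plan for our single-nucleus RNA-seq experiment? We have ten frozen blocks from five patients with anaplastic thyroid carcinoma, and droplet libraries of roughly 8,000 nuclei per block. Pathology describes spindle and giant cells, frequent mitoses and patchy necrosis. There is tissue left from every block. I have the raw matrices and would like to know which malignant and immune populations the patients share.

Your most consequential choice is the mitochondrial filter. Tumor that was dying in the patient can produce mitochondria-rich nuclear profiles despite good RNA. The standard 5% limit could remove most of some libraries, taking many malignant cells with it.

1. Measure RNA integrity for each block, preferably requiring a RIN of at least 7. Save adjacent sections.

2. Correct ambient RNA and remove doublets. Start with floors of 500 UMIs and 300 genes, adjusting to each library's distributions.

3. Calculate 100 × mitochondrial UMIs / total UMIs, and exclude only nuclei above about 50%. List what limits of 5%, 10% and 20% would have removed from each block.

4. Normalize with SCTransform, regressing out mitochondrial percentage, and cluster.

5. If a high-mitochondrial cluster persists, give it its own label and subcluster it. Check lineage markers, proliferation markers and inferred copy number, since it may mix cancer and immune cells. Search here first if a patient appears to have no malignant cells.

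6. Establish where the damage happened. Good RIN values and adequate counts argue against degradation. Cleaved caspase-3 staining and a sharply bounded mitochondria-rich area in spatial transcriptomics are stronger evidence, because neither requires isolating nuclei.

7. Retain supported populations and drop low-complexity clusters without a recognizable lineage. If the signal follows poor preparation instead, filter strictly. The 50% ceiling has little validation behind it, so repeat your main comparisons with and without these nuclei.

Before calling populations shared, view the data unintegrated. Malignant, myeloid and even T cells can differ by patient, and integration may erase that. Use leftover tissue to run one library pooling two patients beside a library from one of them, assigning nuclei by genotype. If they group by patient rather than library, skip integration. Recheck this for samples processed in separate runs.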